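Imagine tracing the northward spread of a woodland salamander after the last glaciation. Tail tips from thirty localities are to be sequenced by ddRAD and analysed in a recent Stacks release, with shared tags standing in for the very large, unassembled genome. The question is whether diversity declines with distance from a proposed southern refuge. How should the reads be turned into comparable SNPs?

Digestion samples largely the same sites in every animal, and ustacks reduces each animal's reads to one consensus per locus. A locus shared by forty animals should therefore appear as about forty similar sequences. Grouping them is the job of cstacks, yet in some plant GBS datasets it returns only a fraction of the shared loci. Salamanders and newer releases need their own check.

Grouping similar sequences is also what ustacks does. We can therefore present the pooled consensuses as reads in an artificial FASTQ. A valid variant may occur only once, so we set -m 1. We need to count animals per cluster, so we label each record by sample, and then require 50% or 70% presence.

Near-identical reference entries hide SNPs. It follows that, before alignment, we run all-against-all blastn and keep one tag per group with identity of at least 98%.

Finally, we compare both mergers under equal settings, including the deepest and most divergent salamanders. A tie permits either. Otherwise, given a large gain that preserves nearly all cstacks tags, we screen out repeats and excess heterozygosity and trace the expansion with ustacks.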